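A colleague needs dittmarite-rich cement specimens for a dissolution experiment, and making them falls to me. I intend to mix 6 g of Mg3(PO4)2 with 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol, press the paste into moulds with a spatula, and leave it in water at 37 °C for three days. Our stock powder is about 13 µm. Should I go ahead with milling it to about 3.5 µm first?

A hasty verdict against milling would throw away the very phase my colleague wants. Fine powder is a problem in these glycerol pastes when the goal is struvite, because going from 13 µm to 3.5 µm removes about nine tenths of it at three days. The same change roughly triples dittmarite, and dittmarite is my target.

The other usual cost is an injection force more than twice as high, but I am filling moulds with a spatula. Fines also help the paste hold together in water, which suits me.

I can make the powder by milling 125 g for 16 h in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, then drying it. Milling will not lower the residual Mg3(PO4)2, so I will supply the routine X-ray diffraction analysis with the specimens, and my colleague will know what is dissolving. I see no reason to hold back any coarse powder. I will mill it all and mix the paste as planned.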